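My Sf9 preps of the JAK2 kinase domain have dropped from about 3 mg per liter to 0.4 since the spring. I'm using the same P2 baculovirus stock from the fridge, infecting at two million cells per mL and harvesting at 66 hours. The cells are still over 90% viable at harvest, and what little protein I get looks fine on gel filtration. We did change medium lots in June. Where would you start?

I'd start with the virus. Your P2 has probably lost titer over months in the fridge. Viability above 90% at 66 hours suggests that many cells weren't infected early, and the normal gel filtration argues against a folding problem.

Make fresh P2 from frozen P1, infecting at an MOI of about 0.1, or retransfect the bacmid if the P1 is also old and refrigerated. Avoid amplifying the current stock, since further passage favors viruses that have lost the insert.

Meanwhile, infect 25 to 50 mL cultures with your usual virus ratio and with three and ten times as much, alongside an uninfected control. Well-infected cells should stop dividing within about 24 hours and swell by 2 to 4 µm by 48. Compare small pulldowns at 48, 66 and 90 hours. If more virus restores the yield, you have both your answer and a stopgap.

The medium is my second suspect, particularly if uninfected cells now take much longer than 24 to 30 hours to double. Compare another lot after a few passages in it. If neither virus nor medium helps, thaw fresh cells, which is worth doing anyway if yours have been growing since spring.

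Once yields recover, freeze aliquots of baculovirus-infected cells in liquid nitrogen so that future preps start from the same inoculum.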